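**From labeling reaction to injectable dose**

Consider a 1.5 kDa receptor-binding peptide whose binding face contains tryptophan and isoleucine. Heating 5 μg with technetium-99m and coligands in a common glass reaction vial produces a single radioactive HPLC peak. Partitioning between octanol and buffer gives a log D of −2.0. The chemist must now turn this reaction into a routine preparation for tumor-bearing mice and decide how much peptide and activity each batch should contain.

A clean chromatogram says nothing about how much product will leave the vial. At this scale, hydrophobic side chains can hold most of an otherwise hydrophilic peptide on the wall, and generic surface capacities may predict half the real loss or less. Provisionally allow for losing more than four fifths in untreated glass. That allowance rests on sparse evidence and should give way to measurement.

Begin with silanized vials containing 5, 15 and 30 μg, plus one untreated control. Use the intended volume and heating, withdraw the liquid, and assay both liquid and vial. Divide the decay-corrected withdrawn activity by the starting activity to obtain recovery, which may still be incomplete.

Next, match activity to mass. Here 15 μg is 10 nmol, so 1000 MBq gives 100 GBq/μmol. When little activity is needed, dispense part of a full batch, since reducing the peptide invites adsorption.

Resist purifying away the carrier before examining biodistribution. Some unlabeled peptide probably occupies sites outside the tumor, while too much competes inside it, so either extreme can lower uptake. Establish the useful range for each tracer, and verify recovery at full scale.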